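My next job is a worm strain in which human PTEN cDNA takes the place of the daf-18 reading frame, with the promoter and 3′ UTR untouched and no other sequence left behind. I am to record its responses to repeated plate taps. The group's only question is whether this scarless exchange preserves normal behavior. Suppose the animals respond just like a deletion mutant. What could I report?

I should build the scarless strain as planned and, if it is verified and behaves like the deletion, report that the exchange does not preserve tap responses.

I did pause over the design. PTEN flanked by the worm's own promoter and 3′ UTR can fail even when properly inserted and transcribed, whereas it rescues at least partway with GFP::T2A in front, the unc-54 3′ UTR behind and the selection cassette retained. That makes a negative result misleading when someone wants to know whether the human protein is capable of substituting. Our question, however, is about the scarless allele itself. Adding those elements would produce a different allele, whose behavior would not answer it.

So I will sequence the insert and both junctions, confirm full-length mRNA, and record the strain alongside wild type and a daf-18 null on the same day, with several plates of each. My conclusion will name the allele and the behavior, without any claim about what PTEN could do in other surroundings. The design goes ahead unchanged.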